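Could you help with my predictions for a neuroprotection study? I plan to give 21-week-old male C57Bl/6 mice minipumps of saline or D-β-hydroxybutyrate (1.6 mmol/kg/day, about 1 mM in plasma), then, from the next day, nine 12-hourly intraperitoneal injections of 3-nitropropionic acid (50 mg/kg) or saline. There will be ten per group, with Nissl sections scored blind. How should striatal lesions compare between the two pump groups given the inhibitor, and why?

3-Nitropropionic acid irreversibly inhibits succinate dehydrogenase, and repeated doses cause energy failure and secondary excitotoxicity, to which the striatum is especially vulnerable. D-β-hydroxybutyrate enters the brain, where its oxidation to acetoacetate supplies NADH to complex I without requiring the blocked enzyme. It may also limit oxidative and inflammatory damage. It cannot repair the interrupted TCA cycle, so any rescue should be partial.

Could it simply weaken the insult by keeping the inhibitor out? Even if both acids use monocarboxylate carriers, 1 mM is well below the concentration that half-saturates the main blood–brain barrier carrier, so competition should be slight. Nor is it a recognised competitor at succinate dehydrogenase, and nine doses of an irreversible inhibitor give ample opportunity for inactivation. Both groups should therefore receive much the same insult.

I would predict bilateral areas of Nissl pallor and neuronal loss, varying between animals, in the saline-pump group, and smaller or less frequent lesions with D-β-hydroxybutyrate, most plausibly because the neurons better tolerate the metabolic stress.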